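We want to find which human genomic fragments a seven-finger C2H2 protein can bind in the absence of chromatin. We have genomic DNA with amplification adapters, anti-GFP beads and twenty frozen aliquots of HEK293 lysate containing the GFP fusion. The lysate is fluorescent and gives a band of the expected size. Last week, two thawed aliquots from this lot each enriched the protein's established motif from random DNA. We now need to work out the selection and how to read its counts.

Begin with one fragment whose frequency in the library is f. If its chance of surviving binding and washing is r, its frequency after one round is f × r / R, where R is the average retention across the library. After n rounds, two fragments that amplify equally have changed in relative abundance by approximately (r1/r2)^n.

Retention is the sum of background sticking and specific binding. If the protein is inactive, only background remains, and further rounds cannot reveal its sites. This is a common outcome for untested human C2H2 arrays from cell lysate, however good their fluorescence and blots, and it is why they are normally best made in wheat germ extract.

Here, thawed aliquots of the same lot have already enriched the correct motif. The specific term is therefore known to be present, and changing the source would solve no problem. Use the lysate as follows.

1. Load anti-GFP antibody onto protein G magnetic beads, using 1 µL of slurry per selection. Block beads and plates with BSA for 15 minutes and wash, which lowers background retention.
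2. Capture protein from a fresh aliquot for one hour at room temperature, using the amount that worked last week. Wash away the lysate.
3. Bind the genomic library for one hour in mild, zinc-supplemented buffer with about 140 mM KCl at pH 7. Wash extensively to favor specifically bound fragments.
4. Amplify the retained DNA, then run one extra cycle with fresh primers and nucleotides. Treat with mung bean nuclease to suppress single-stranded artifacts.
5. Repeat with fresh protein for each round, carrying a replicate and a GFP-only control alongside.
6. Sequence and map the input and selected pools. For each region, calculate enrichment as its fraction of selected reads divided by its fraction of input reads, pooling or excluding regions with very few input reads.

Report regions that are enriched in both replicates and exceed the control, and check that the established motif is concentrated within them.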